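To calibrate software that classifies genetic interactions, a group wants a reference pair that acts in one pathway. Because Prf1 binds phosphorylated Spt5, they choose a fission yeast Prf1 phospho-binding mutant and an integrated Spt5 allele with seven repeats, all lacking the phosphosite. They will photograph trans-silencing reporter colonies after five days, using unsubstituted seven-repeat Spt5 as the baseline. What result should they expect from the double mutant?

Model answer. The proposed standard borrows a relationship between native proteins and assumes that it holds in a remodelled one. Epistasis, however, depends on genetic background. If the background has lost something that buffers a combined defect, two mutations that normally add nothing to each other can become severe together. Baseline measurements give no warning, because they never call on that buffer.

Here the background has seven Spt5 repeats in place of eighteen. Reasoning alone would only make this suspect, but the behaviour of this pair is known. The baseline should show essentially no silencing, the phosphosite mutant a few percent, and the double mutant silencing in most colonies. Why length matters is unresolved. Software that correctly reported synergy would be judged faulty, and might be retuned to miss real interactions.

They should therefore expect strong synergy, because the shortened array is a third mutation. That remains so although its control looks wild-type and the phosphosite mutant alone behaves alike at both lengths. For a shared-pathway reference, they should synthesize the substitution in all eighteen repeats at the endogenous locus and remake the double mutant. They should check across biological replicates that it stays near the stronger single, reporting uncertainty because low frequencies poorly distinguish epistasis from independence. Only that native-length result should determine the pair's pathway label.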